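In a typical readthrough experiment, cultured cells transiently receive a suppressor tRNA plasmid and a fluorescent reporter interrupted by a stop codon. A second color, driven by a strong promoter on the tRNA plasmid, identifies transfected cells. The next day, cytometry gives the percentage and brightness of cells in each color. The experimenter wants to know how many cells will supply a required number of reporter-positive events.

Start with N live cells. A fraction t takes up DNA, a fraction s of those makes enough tRNA for detectable readthrough, and a fraction r is recovered. The event count is E = N × t × s × r.

The marker estimates t. Reporter brightness describes only cells that already passed the detection threshold. Neither measures s, so both can look normal while it collapses.

Yet s depends on plasmid design. Although Pol III transcribes the tRNA, a strong Pol II cassette on the same molecule, tandem or convergent, can lower the overall positive fraction, p = t × s, severalfold, to below 2% by 20 hours.

It follows that you must measure p directly among all live cells and calculate N = E / (p × r). For 5,000 events, 1% positive and 50% recovery, harvest one million cells. Without pilot data, budget on one tenth of the tRNA-only fraction. Preferably, move the marker to another plasmid. The evidence is narrow, so compare separate, combined and tRNA-only designs at matched copy number.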